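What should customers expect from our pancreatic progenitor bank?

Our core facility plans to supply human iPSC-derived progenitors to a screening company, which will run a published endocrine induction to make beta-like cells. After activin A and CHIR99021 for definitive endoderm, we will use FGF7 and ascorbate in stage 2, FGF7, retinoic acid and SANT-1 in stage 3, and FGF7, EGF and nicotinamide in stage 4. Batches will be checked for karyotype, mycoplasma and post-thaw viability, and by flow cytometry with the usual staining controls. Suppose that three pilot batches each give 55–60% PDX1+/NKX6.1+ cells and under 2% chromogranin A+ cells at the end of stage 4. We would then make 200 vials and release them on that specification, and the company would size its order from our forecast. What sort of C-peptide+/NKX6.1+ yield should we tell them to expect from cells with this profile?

Any yield you borrow from the published induction belongs to the progenitors its authors fed into it. Those came from their cell line and their first four stages, and may never have been frozen. Yours will come from your own recipe and reach the company in a vial, so the forecast depends on whether matching PDX1 and NKX6.1 staining makes the two interchangeable.

Some worries can be set aside. Your staining controls should make the percentages trustworthy, and three similar batches would suggest a reproducible process. Chromogranin A below 2% also argues against much premature endocrine differentiation, which tends to give polyhormonal cells. However, you would see that low figure both in cells ready to switch on NGN3 and in cells that will be slow to do so.

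That matters because PDX1+/NKX6.1+ cells can still become ductal as well as endocrine, and their earlier exposures can affect which way they go. Your stages 3 and 4 list no BMP inhibitor or PKC activator, which many recipes include, and rely on EGF and nicotinamide to bring up NKX6.1. That may work well, but an induction tuned to another recipe could meet your cells at the wrong moment. The remaining 40 to 45% of the culture could also vary in identity and outgrow the cells you want.

Freezing adds a further gap. Your profile describes the end of stage 4, and good post-thaw viability does not show that the same populations survive, reaggregate and respond. Since the company will size its order on beta-like cells per vial, those losses count as much as the final percentage.

I am confident that this profile alone cannot support a numerical forecast, although the cells may prove perfectly good. Before making the 200 vials, have thawed vials from all three pilot batches taken through the company's exact induction, ideally at their site. Measure both the C-peptide+/NKX6.1+ percentage and the number of those cells per vial, and quote that range. Until then, tell them the yield is not yet established.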